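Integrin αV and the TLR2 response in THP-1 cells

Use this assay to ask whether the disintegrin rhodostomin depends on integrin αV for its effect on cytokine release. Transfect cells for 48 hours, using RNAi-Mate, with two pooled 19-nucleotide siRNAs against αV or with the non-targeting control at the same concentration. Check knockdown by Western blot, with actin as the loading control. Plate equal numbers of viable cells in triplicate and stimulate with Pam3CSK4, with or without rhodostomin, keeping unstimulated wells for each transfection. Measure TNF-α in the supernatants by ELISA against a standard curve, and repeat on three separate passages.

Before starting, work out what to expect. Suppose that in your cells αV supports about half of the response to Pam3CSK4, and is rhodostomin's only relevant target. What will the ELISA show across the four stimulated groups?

Your transfection does more than remove αV. Lipid-delivered RNA can stress THP-1 cells or prime them through endosomal RNA sensors, sometimes in a sequence-dependent way. To hide a twofold effect, though, the αV pool would have to prime much more strongly than the control. That is unlikely with short duplexes at matched doses after 48 hours. Plating equal viable numbers handles cell loss, and your unstimulated wells will reveal ongoing TNF-α release.

Rhodostomin also blocks attachment to serum proteins coating the plastic, which could cost you cells during washes. Here you are collecting supernatant from cells that normally grow in suspension, so that should matter little. Incomplete knockdown is more relevant, because rhodostomin can still inhibit the remaining αV, but this only narrows the contrast unless the blot shows poor depletion.

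Setting stimulated control cells to 100%, expect about 50% with saturating rhodostomin, about 50–65% with αV siRNA alone, and about 50% with both. For example, if signalling scales roughly with αV, an 80% knockdown gives 100, 50, 60 and 50. Knockdown should therefore mimic rhodostomin and leave it little further effect. The remaining TNF-α is the αV-independent response, so compare each rhodostomin group with its own transfection's stimulated baseline.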